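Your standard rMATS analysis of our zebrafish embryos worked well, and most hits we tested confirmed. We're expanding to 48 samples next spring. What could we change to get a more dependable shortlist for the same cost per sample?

I would keep the pipeline and put the effort into independent replication. Make each sample a pool of about 20 to 30 embryos, with at least six clutches per comparison, split across conditions where possible. Match by developmental stage, since a slight delay can mimic a splicing change, and balance conditions across extraction and library batches.

Shortlist at FDR below 0.05, an inclusion difference of at least 0.1, and 20 junction reads in most samples of each group, then rank by size and consistency across clutches. With conditions pooled, check that every junction of both forms has split reads, since rMATS can call events involving annotated isoforms your embryos don't express. For two conditions matched by clutch, use the rMATS --paired-stats option. With more factors, use beta-binomial regression on the counts.

Before spring, try these filters on your existing results to check that they retain the confirmed hits and drop the failures.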